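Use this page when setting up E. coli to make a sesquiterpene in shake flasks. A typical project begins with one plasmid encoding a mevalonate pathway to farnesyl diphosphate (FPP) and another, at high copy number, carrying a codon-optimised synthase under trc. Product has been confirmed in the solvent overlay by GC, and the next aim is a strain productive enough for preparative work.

The detail to notice is trc driving the enzyme that must consume a boosted FPP supply. Despite optimised codons and high copy number, synthase can be scarce enough to cost two-thirds of the attainable titre. Unused FPP also inhibits mevalonate kinase.

1. Place the synthase alone under T7 on a ColE1-type plasmid. Extra enzyme speeds the final reaction and probably eases the feedback.
2. Use a DE3 lysogen, because the promoter needs T7 RNA polymerase.
3. Hold the upstream genes under lacUV5 on p15A, so that supply remains moderate.
4. Retain a trc control with an identical host and upstream plasmid. Bacterial synthases may give about triple the product, whereas a plant enzyme may add only a fifth. Support comes from few enzymes in batch culture, so check each new one.
5. Test both strains at several IPTG doses. Inducer alone cannot set the balance, since both modules respond to it.
6. Compare titres daily for three days before refining the medium, so that you optimise the better strain.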